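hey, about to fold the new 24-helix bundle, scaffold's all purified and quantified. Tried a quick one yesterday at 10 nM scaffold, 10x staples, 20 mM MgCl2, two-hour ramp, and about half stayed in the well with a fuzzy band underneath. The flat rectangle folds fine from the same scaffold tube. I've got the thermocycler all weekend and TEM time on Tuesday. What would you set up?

I'd run a magnesium screen on a much longer ramp. Two hours is often too quick for a multilayer bundle, and 20 mM MgCl2 may be adding to the aggregation. The rectangle suggests your scaffold is fine.

Tonight, set up 50 µL folds with 10 nM scaffold and 100 nM each staple in 5 mM Tris, 1 mM EDTA and 5 mM NaCl, pH 8, at 10, 12, 14, 16, 18, 20 and 22 mM MgCl2. Hold at 65 °C for 15 minutes, then ramp from 60 to 40 °C at an hour per degree and cool to 20 °C. Include a second set without the helix-end staples if you can, since blunt-end stacking also leaves material in the well.

Run them on 1.5% agarose in 0.5x TBE with 11 mM MgCl2, at 70 V for two to three hours on ice, beside bare scaffold. Pick the sharpest, fastest band with the clearest well, then refold around that condition at two hours per degree, finishing Monday. If omitting end staples helps, leave them out or order poly-T versions. If everything smears, remake the staple pool and check it matches the design's scaffold.

On Monday, squeeze out the best band and stain glow-discharged grids with 2% uranyl formate. Take an unpurified sample too, because gel extracts can be sparse.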